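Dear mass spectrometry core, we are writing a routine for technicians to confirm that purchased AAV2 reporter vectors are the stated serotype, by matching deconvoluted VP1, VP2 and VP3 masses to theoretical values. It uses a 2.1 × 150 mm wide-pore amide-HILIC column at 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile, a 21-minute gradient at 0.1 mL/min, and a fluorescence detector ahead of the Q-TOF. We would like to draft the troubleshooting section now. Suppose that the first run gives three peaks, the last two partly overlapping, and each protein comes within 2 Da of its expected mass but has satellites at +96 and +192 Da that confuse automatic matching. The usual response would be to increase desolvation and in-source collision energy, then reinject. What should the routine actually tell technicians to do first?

I would start with the spacing. Difluoroacetic acid has a mass of 96.0 Da, so +96 and +192 match one and two molecules of your additive clinging to each protein. The ion pairing that sharpens the peaks also lets the acid survive into the gas phase.

Before settling on that, I would consider whether anything else in the flow path could produce the pattern. The fluorescence detector exposes the proteins to ultraviolet light and could oxidize them, which extra source energy would not reverse. But oxidation should give a ladder at +16, +32 and +48, and would hardly jump to six and then twelve oxygens. Acid at 60 °C can cleave susceptible peptide bonds, but that produces smaller fragments. Phosphate or sulfate from the vector formulation adds about 98 Da, which is close, yet the second satellite would then lie near +196, and those noncovalent adducts would call for much the same first response anyway.

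Could the overlapping peaks be confusing deconvolution? That would not explain the same satellites on the resolved protein. A wrong serotype is also a poor explanation, since all three parent masses match within 2 Da.

So the usual response is right, and I am confident these are difluoroacetic acid adducts. Tell technicians to increase desolvation and in-source collision energy in modest steps and reinject, stopping at the lowest settings that allow automatic matching without fragmenting the proteins.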